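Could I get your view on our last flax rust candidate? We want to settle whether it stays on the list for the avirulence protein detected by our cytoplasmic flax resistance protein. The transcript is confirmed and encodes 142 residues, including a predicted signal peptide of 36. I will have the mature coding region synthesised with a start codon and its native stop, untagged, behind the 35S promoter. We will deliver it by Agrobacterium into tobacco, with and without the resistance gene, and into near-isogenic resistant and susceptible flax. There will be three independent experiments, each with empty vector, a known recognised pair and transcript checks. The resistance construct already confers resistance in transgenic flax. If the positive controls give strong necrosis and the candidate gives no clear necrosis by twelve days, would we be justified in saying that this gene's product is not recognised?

An absence of necrosis counts against recognition only if the right protein met a working receptor. The receptor side is well supported, since your construct confers resistance and the known pair tests whether the leaves can respond. Near-isogenic flax covers the possibility that tobacco lacks a necessary host factor, and twelve days is generous for this response. Expressing the candidate without its signal peptide also makes sense, because it keeps the product in the same compartment as the receptor.

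But is your 106-residue product the protein that the rust delivers? That depends on a predicted cleavage site, and 36 residues is long for a fungal signal peptide, most being around 15 to 30. If the fungus actually cuts after residue 22, for example, your construct omits 14 residues of the mature protein. In something this small, those could form part of the recognition surface or be needed for folding. A misfolded product could then be degraded almost as quickly as it is made.

Leaving off a tag avoids interference, but it also leaves you with no evidence that the protein accumulates. Transcript checks would look normal whether it was intact, truncated or destroyed, and the positive control is a different protein. Repeating the same construct three times in two hosts would repeat the same defect. You could obtain exactly the clean negative you describe and discard the true avirulence gene. The prediction may well be correct, but nothing in this design tests it, and being your last candidate makes the gene neither innocent nor guilty.

As it stands, I would conclude only that this construct produced no visible response. Before deciding about the gene, I would add a longer untagged version beginning at the earliest plausible cleavage site after the hydrophobic core, and check accumulation of both products in leaves lacking the resistance gene, using targeted mass spectrometry. If both accumulate and neither causes resistance-dependent necrosis, you can remove the candidate with reasonable confidence. Until then, it stays on the list.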